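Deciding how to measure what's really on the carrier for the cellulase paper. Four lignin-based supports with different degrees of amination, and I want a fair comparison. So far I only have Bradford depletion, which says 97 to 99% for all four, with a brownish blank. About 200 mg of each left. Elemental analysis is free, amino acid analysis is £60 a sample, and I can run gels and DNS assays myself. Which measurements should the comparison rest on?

Rest the comparison on amino acid analysis for loading and DNS activity for performance. Your Bradford figures can't rank the supports, because leached lignin interferes and near-complete binding says little about capacity. Lignin also adsorbs protein by itself and can inactivate it, so equal binding can hide very different activities. Elemental nitrogen is confounded by the amination itself.

1. Send about 10 to 20 mg of each washed, dried preparation for amino acid analysis, after checking the facility's requirements. Add your enzyme stock and the most aminated bare support, making £360, or £600 with the four preparations duplicated. Quantify from stable residues such as alanine, leucine and valine.
2. Run DNS assays in triplicate on undried material, using CMC at early time points, with each bare support as a blank because lignin can reduce DNS. Report activity per gram of dry support and per milligram of bound protein.
3. Run the feed, supernatants and washes on a gel. This checks depletion independently and shows whether cellulase components bind selectively.
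4. Use the free elemental analysis on the bare supports to report their degree of amination.

If you have unaminated lignin, load and assay it identically to see what the backbone alone does. Heavier amination may preserve activity by masking hydrophobic surface, though that is uncertain for cellulase, so plot activity per milligram bound against amination.

Also remove the solid partway through one assay per support. If sugar keeps rising, enzyme is leaching. Should all four loadings match, compare on activity and reuse, and claim differences in capacity only after offering more enzyme.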